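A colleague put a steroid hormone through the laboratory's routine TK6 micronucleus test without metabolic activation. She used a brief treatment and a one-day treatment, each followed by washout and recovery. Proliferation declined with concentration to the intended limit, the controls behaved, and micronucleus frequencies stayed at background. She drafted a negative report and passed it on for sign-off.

The conclusion is premature. Oestradiol can look just like this yet induce micronuclei after two days, possibly because delayed cells must divide while it is still present. Neither recovery nor adequate cytotoxicity makes up for the missing exposure. She should repeat both treatments alongside a 48-hour exposure, followed by washout and 23 hours in 4.5 µg/mL cytochalasin B, with matched controls and a top concentration near 50% relative population doubling. Evidence beyond oestradiol is lacking, so this is precautionary, but I would sign only once all three arms are valid and negative.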